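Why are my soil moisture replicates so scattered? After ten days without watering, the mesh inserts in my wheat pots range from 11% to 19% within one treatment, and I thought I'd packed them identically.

My best bet is that the plants dried the pots at different rates. Over ten days, modest differences in leaf area add up to large differences in soil water, however carefully you packed. The next likeliest cause is uneven contact between insert and surrounding soil. Drying loam can lose contact with mesh even when well packed, probably by shrinking, which slows water wicking out and leaves that insert wet. After that come roots sneaking through a seam, and differences in packing or starting moisture.

The quickest test is to sample each insert and the soil just outside it at the same depth, and dry both at 105 °C for 24 hours. If the two track each other across pots, the variation belongs to the whole pot, so compare it with shoot mass and bench position. If the outside soil is similar everywhere but the inserts differ, look for gaps around the wettest, though they may be too thin to see, and roots inside the driest. Dry soil mass divided by insert volume will tell you whether the packing really matched.

If your figures came from a probe, do the oven check before changing anything. Small inserts are often narrower than the sensing volume, and air gaps or nearby walls can shift readings by several points. Small grab samples also mislead, because moisture varies with depth, so mix the whole insert before subsampling.

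Next time, impose drought by weight rather than by days. Bring all pots to the same starting moisture, weigh daily, and top each up to a common target that falls at the pace of the slowest pot. Thin to uniform seedlings, cover the surface with plastic beads, and shuffle positions as you weigh. Pack weighed portions of evenly moist soil in 2 cm layers, inside and outside the inserts, and water them in. If gaps keep forming, mix about a third sand into the soil.

The current run is probably still usable if you analyse responses against each pot's measured moisture. If the inserts are for estimating water uptake by hyphae, also compare drying in fungus-free soil with and without mesh, since hyphae may only be restoring flow that the mesh interrupted.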